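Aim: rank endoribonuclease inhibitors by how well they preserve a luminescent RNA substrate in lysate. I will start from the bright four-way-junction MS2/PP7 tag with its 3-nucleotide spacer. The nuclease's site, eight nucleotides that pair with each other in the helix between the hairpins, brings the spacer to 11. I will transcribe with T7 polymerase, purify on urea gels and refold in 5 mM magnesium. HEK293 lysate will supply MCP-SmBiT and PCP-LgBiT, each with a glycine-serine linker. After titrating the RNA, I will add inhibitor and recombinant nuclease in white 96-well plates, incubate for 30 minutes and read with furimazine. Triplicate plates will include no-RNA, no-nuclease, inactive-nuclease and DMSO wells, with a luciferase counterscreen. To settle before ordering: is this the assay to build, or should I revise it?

For light to rank these inhibitors, intact RNA must be bright and cut RNA must be dim. Let's see what could break that link. Lysate ribonucleases could consume the substrate, but the RNA titration and no-nuclease wells should show whether enough survives. The counterscreen covers luciferase inhibition, and inactive nuclease covers signal loss through binding alone. Gel purification and magnesium refolding are reasonable for this junction.

What none of those wells isolates is the effect of the insertion, because every RNA-containing well uses the modified tag. Eight nucleotides pairing with each other add four base pairs. As a rough estimate, that lengthens the helix by one nanometre and rotates one hairpin by 130 degrees relative to the other. The parent is presumably bright because its rigid structure presents MCP and PCP so that SmBiT and LgBiT can meet, and we may be turning them away from each other. Glycine-serine linkers could absorb the extra length, but we cannot assume they will reach around the helix. Adding more RNA would not repair the geometry and would eventually separate the partners onto different molecules. We could then accept a weak signal above the no-RNA background without realizing how much range we had lost.

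Pairing also matters for cleavage. Even if this nuclease accepts a duplex site, the surrounding structure may hold the cut pieces together and keep them glowing. The DMSO wells would expose a complete failure, but a partial drop could conceal extensive cleavage.

I would revise before ordering, since I think dimming is a substantial risk, although the linkers make its size uncertain. First, order a small set of site-containing spacers, including one adding about eleven base pairs, a full turn that restores the original orientation, and compare their brightness with the unmodified tag. Second, confirm on a denaturing gel that cleavage tracks light loss. We should build the screen around the construct that passes both tests.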